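Does "uninduced" mean zero? Pichia yeast that strongly secrete a protein from a methanol-controlled promoter can give equally dark colony blots on complex agar with or without methanol. Probably a trickle of protein collects for hours, and amplified staining makes it look maximal.

"Insensitive" can mislead as well. The AsLOV2 light sensor with the C450A mutation lacks its normal photochemistry, yet prolonged blue light still switches bacterial regulators built from it, probably by reducing its flavin cofactor. Both controls retain a capacity that their labels deny.

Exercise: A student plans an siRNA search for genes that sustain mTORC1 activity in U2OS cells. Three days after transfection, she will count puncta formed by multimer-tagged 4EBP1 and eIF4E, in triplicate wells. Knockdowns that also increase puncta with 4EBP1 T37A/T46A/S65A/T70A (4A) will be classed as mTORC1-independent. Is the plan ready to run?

Solution: Her classification rests on an unmeasured zero, and a disabled component often keeps enough function to register in a sensitive assay. Here 4A corresponds to the mutant sensor, and loss of mTORC1 activity to the light. If 4A responds, true pathway genes will raise puncta in both lines and be called independent.

The plan needs a pilot. In this reporter 4A can gain puncta when mTORC1 is inhibited, probably because other sites remain regulated, so it cannot be presumed always on or used untested as a counter-screen. Not every lab sees this. She should compare vehicle with 12 hours of 50 nM Torin1, scoring about 50 expression-matched cells in each of three replicates. Alongside 4A, she should test 4EBP1 with all serines and threonines changed to alanine, or the less studied RAIP-to-alanine mutant, and screen with one that stays uniformly high.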